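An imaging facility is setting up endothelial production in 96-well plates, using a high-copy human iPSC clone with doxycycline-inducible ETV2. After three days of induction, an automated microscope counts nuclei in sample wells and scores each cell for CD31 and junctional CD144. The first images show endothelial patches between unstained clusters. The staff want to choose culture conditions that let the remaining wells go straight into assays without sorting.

The customary choice is to plate thinly in supplemented medium and favor wells with many nuclei, but this rewards unconverted cells too.

Each image contains E endothelial cells and U others, so purity is E/(E + U). Reaching 90% requires U to be at most E/9. Equal growth of both populations changes nothing, so conditions must improve conversion or disadvantage U.

The base medium strongly shifts this ratio. Expect endothelial cells to dominate in plain DMEM/F12, less so with added insulin, and possibly to be outnumbered in LaSR. Selective loss of unconverted cells is a plausible but unproven explanation.

It follows that induction should use insulin-free DMEM/F12 with just 1 µg/mL doxycycline for three days. Since E + U will shrink, start near confluence by seeding 100,000–300,000 cells/cm² a day earlier. Increase E afterward, on collagen IV in human endothelial serum-free medium supplemented with 2% B-27 and 20 ng/mL FGF2.

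Findings vary by laboratory, so image neighboring columns in different media and compare both purity and E per cell seeded.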